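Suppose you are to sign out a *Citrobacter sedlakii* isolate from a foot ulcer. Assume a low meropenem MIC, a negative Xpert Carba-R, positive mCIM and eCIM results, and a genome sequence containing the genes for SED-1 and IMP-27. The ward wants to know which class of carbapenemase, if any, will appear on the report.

**1. When should a positive eCIM be held for confirmation?**

Hold it when both inactivation tests are positive and no metallo-β-lactamase (MBL) gene has been found. Meropenem-susceptible *C. sedlakii* with additional copies of the SED-1 gene can produce that pair of results without an MBL. In those circumstances, precautions continue while inhibitor tests or sequencing clarify the class.

**2. Does this isolate fall into that group?**

No. Its genome contains IMP-27, an MBL, which accounts for carbapenem inactivation that EDTA blocks. The presence of SED-1 takes nothing away from that finding. The other results are compatible too, since MBL producers can have low carbapenem MICs, and Carba-R can miss IMP-27 even though IMP is among its targets.

**3. What should you send to the ward?**

Use the ordinary reading, in which a positive mCIM with a gain of at least 5 mm in EDTA indicates an MBL. Sequencing has already supplied confirmation, so further inhibitor work would only delay the result. Report an IMP-27 MBL producer, notify infection control and continue precautions.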